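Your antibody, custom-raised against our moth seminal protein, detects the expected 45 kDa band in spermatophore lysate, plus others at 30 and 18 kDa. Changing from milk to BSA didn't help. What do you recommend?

I recommend testing whether the smaller bands are fragments of your target before changing the blocking again. Seminal proteins are often cleaved during or after transfer, and 30 plus 18 kDa is close to 45 kDa, so a single cut is the best bet. That fits especially well if the immunogen was the full-length protein. An antibody against one short peptide would not normally detect both halves.

The quickest test is one blot with male reproductive tract from virgins, including the accessory glands, a spermatophore frozen immediately after mating, one collected an hour or two later, and virgin female bursa. Add male thorax as a negative control. Prepare everything cold with protease inhibitors and heat promptly in reducing sample buffer at 95 °C for five minutes. Load 10 to 20 micrograms per lane on a 12% or gradient gel and use a 0.2 micron membrane to retain the smallest band.

If the male tract shows mainly 45 kDa and the smaller bands grow after mating, you are probably seeing natural processing, and the antibody is working properly. The male can supply the protease himself, so even the freshest spermatophore may contain fragments. If they disappear with fresh, inhibited preparations, the cause was degradation during handling. Bands in virgin bursa or thorax point to cross-reactivity.

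To check specificity, run parallel strips with secondary alone, pre-immune serum, and primary preincubated with a five- to tenfold excess of immunogen by weight. Bands on the first two are unrelated background. Loss with the immunogen shows binding by antigen-specific antibodies, although a related protein could share the epitope.

For cross-reactivity, dilute the primary a further two- to fivefold and incubate overnight at 4 °C, then affinity-purify against the antigen if needed. For a definitive identification, send the 30 and 18 kDa gel regions for mass spectrometry. Please send us the blot and immunogen details if the pattern remains unclear.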